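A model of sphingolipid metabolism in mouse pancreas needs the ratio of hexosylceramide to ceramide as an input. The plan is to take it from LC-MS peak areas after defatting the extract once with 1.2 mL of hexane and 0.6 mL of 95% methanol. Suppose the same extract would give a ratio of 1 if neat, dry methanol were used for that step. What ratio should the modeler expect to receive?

Prepare the samples with 2% water, because 95% methanol should be expected to push the ratio to roughly 2 or higher.

Let H and C be the hexosylceramide and ceramide signals with anhydrous methanol. Let h and c be the fractions of those signals left after adding water. The measured ratio is then (H/C) × (h/c).

It is tempting to assume that h and c cancel, since both lipids share a tube. They do not. Hexosylceramides stay mostly in the methanol up to 5% water, so h is near 1. For ceramides in this single 2:1 pancreas partition, c is about 0.75 at 2% water and below 0.5 at 5%. A ratio of 1 therefore becomes about 1.3 at 2%, which is enough water to curb fat carryover.

Because c is a relative signal, dividing by it does not give tissue content. Add deuterated ceramide before extraction, partition aliquots at 0% and 2% water, and measure both layers. If the ceramide-to-standard ratio stays constant, use the standard-corrected ceramide value in the model.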